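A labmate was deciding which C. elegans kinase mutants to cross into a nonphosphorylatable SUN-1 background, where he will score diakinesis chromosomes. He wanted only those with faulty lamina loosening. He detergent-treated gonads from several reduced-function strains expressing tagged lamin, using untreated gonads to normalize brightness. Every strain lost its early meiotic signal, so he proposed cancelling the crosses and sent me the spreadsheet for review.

Cancelling is premature, because weakened kinases may phosphorylate lamin enough for washout but too little for normal relocation. His normalization images hold the missing readout. Using central confocal slices of those untreated nuclei, he should calculate Q = (rim − background)/(interior − background), followed by D = mean transition-zone Q/mean mitotic Q for every gonad. Strains whose D climbs toward 1 from the lower wild-type value remain worth crossing. Support for this measure's extra sensitivity is still slim, so he should judge differences against variation among gonads instead of applying a fixed threshold.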